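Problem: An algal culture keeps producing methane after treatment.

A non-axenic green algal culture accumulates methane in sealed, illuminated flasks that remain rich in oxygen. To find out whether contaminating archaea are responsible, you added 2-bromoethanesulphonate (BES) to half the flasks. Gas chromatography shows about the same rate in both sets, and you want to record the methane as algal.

Test for archaea before recording that. BES can stimulate methane production in lit, oxygenated lake water, sometimes many-fold, and might do so in your culture. Control rate minus BES rate equals inhibited methanogenesis minus stimulated production, so the two could cancel even when the inhibitor works perfectly. Assay mcrA and methanogen 16S rRNA genes and transcripts in untreated flasks at the start and end. Their absence, with adequate detection limits, supports a minor archaeal role. Until you have such evidence, write only that BES had no detectable net effect.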